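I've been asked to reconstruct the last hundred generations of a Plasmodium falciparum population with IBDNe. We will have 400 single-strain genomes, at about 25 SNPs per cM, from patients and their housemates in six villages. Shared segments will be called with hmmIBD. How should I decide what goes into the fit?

Sampling by household could bring in pairs whose ancestry is far more recent than the history I want. When a whole curve is fitted at once, such extreme observations can bend it a long way from their own position, so the location of an error needn't reveal its source.

Housemates may carry sibling parasites. Limited simulations show that segments from ancestors less than 1.5 generations back can contribute to a dip near generation 20, even with accurate calling. I could end up dating a bottleneck that never happened. Results differ between labs, so I need to test this for our design.

I'll keep the minimum at 2 cM, since 4 cM would retain the siblings' long segments and weaken the older estimates. Then I'll simulate a smooth history matching our sample size, recombination rate and markers, saving the genealogies. Fitting true and called segments, with and without those younger than 1.5 generations, should separate kinship from calling error.

Real segments carry no ages, so I'll divide each pair's shared length by the map length and prune at several thresholds reaching down to a quarter. That proxy is unvalidated and can inflate recent estimates, so I'll calibrate it in the simulations first.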